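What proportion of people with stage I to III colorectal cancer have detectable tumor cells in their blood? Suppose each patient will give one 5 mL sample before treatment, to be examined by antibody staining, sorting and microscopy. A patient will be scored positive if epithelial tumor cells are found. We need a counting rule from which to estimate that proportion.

Start with what a tube contains. Imaging shows both CD45-negative and CD45-positive tumor cells in nonmetastatic colorectal cancer. If a tube holds n tumor cells, each independently CD45-positive with probability f, a CD45-negative gate retains n(1 − f) on average and misses them all with probability fⁿ. Supposing f is one third, a third of single-cell samples become negative. Because f varies, no fixed correction works.

Leukocytes must therefore be recognized another way. Stain Fc-blocked, undepleted mononuclear cells with CD3, CD14, CD16, CD19, CD20 and CD56 in a shared lineage channel. Collect live, EpCAM-positive, lineage-negative cells, with CD45 serving only to classify them.

The same logic applies to the replacement markers, since tumor cells in certain cancers bear CD3, CD14 or CD16. Recovery is thus partial, and lineage-positive, EpCAM-positive events need their own tube.

Wider gates also admit impostors. Image both groups for single, nucleated, tumor-like cells, and preferably confirm copy-number changes against the patient's leukocytes.

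Score patients positive when candidates exceed the background in 5 mL of healthy blood, whatever their CD45 status, and divide by the number tested.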